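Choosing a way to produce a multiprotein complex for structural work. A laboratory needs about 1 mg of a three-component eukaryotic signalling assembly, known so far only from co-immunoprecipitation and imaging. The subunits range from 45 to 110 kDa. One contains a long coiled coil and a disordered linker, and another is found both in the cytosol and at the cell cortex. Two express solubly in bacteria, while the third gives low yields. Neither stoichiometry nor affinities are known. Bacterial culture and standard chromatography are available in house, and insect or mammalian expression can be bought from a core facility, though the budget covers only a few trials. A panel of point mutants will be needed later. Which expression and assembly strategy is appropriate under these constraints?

The best starting strategy is to make the two soluble subunits in bacteria, buy insect cell expression for the third, and assemble the complex in vitro. This spends the budget where it is needed and lets each mutant be combined with existing stocks. Co-immunoprecipitation and imaging do not establish direct binding, however, so the assembly should be tested before scaling up.

1. Use disorder predictions and AlphaFold to choose boundaries, keeping full-length versions as references. Retain the coiled coil, which may mediate assembly, and shorten the linker only after showing it is dispensable.

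2. Try the difficult subunit in bacteria with a cleavable MBP or SUMO tag at 16–18 °C, both alone and coexpressed with its partners. A partner often rescues yield, which could make outsourcing unnecessary.

3. Test all pairs and the trio by pull-down and analytical gel filtration at 5–20 µM, starting in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Even a poor prep should supply enough.

4. If yield remains low, commission small insect cell trials of the third subunit alone and of all three together, with a Twin-Strep tag on the scarce one. Scale the better option to 1–2 litres and reserve one trial.

5. Mix with a 1.5-fold excess of the plentiful subunits and isolate the complex by gel filtration. Measure stoichiometry by SEC-MALS or mass photometry, because coiled coils elute misleadingly early. Allow 2–3 mg of input for 1 mg of product.

Coexpression of all three is better if the third subunit is stable only with its partners, although every mutant then needs a new virus. Transient mammalian expression is preferable if assembly needs specific modifications or many mutations fall in the difficult subunit.

If well-behaved proteins fail to assemble, the cortical localisation suggests testing for a requirement for phosphorylation or lipids, such as brain lipid extract in dodecyl maltoside micelles against detergent alone. If a subunit purifies as several oligomeric species, keep and test each separately, since stable assembly occasionally needs a larger form. Mass spectrometry of the immunoprecipitate could also reveal a missing partner. A complex that forms but dissociates can be mildly crosslinked for cryo-EM.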